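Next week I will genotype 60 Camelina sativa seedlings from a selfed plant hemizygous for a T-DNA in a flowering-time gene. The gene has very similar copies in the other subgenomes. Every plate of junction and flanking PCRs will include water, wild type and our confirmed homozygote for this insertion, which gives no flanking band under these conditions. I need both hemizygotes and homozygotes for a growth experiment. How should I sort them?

You can sort them directly from the gel. Two bands become misleading in a polyploid when the flanking primers, left without an intact target, amplify a related locus of the same size. Your confirmed homozygote tests precisely that situation. It contains all the related copies and gives no flanking band, so your primers stay specific.

Run the seedlings and controls with the same master mixes, cycling program and similar amounts of DNA. Check that the water is blank, the wild type gives only the flanking band, and the homozygote gives only the junction band.

Then score a seedling with the flanking band alone as wild type, one with both bands as hemizygous, and one with the junction band alone as homozygous. Repeat any sample with neither band from a fresh extract. With ordinary segregation, expect roughly 15 wild types, 30 hemizygotes and 15 homozygotes.

There is no need for sequencing or new primers. Label the two-band seedlings hemizygous and set up your growth experiment.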